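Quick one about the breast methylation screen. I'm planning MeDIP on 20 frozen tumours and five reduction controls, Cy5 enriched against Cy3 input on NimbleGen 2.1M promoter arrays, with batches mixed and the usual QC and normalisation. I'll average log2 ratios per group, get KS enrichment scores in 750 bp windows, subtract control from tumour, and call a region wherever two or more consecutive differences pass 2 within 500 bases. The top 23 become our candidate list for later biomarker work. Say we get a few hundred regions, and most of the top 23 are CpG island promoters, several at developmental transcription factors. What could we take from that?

Let's start with what MeDIP needs. It works best on intact DNA with densely methylated CpGs, and the simplest comparisons use uniform cell populations with similar genomes. Frozen tissue gives us good DNA, and CpG islands suit the antibody. Tumours do depart from that ideal by being aneuploid, but an amplified locus rises in both the enriched and input channels, so copy number largely cancels. What remains is unlikely to produce sharp peaks concentrated at developmental promoters.

Our tissues aren't uniform either, since reductions contain more fat and stroma, and tumours more epithelium. For that to explain the list, these islands would have to be heavily methylated in normal epithelium and unmethylated in stroma. Most promoter islands are unmethylated in both, so composition might account for a few candidates but probably not the majority.

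Could we just be picking noise from two million probes? Neighbouring windows overlap, so two consecutive scores aren't independent confirmation, and a difference between KS scores isn't a between-group p-value. Some regions near the cutoff may well be false. But we are averaging across samples, mixing batches and taking the strongest hits, and the antibody's CpG preference applies to both groups. Random error has little reason to favour developmental transcription factors, whereas these Polycomb-regulated genes are characteristic targets of cancer hypermethylation.

So we can reasonably take the top 23 as credible candidates for promoter hypermethylation in breast tumours, and expect most to confirm. Group averages won't tell us how many patients carry each change, and we haven't shown silencing, breast specificity or diagnostic performance. The screen does the job intended, and the next step is a bisulfite-based assay of those regions in individual samples, followed by an independent set.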